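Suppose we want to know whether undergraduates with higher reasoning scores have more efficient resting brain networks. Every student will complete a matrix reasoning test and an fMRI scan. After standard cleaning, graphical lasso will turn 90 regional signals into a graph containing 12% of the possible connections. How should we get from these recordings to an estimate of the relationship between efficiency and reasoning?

Start from an observed property of such data. In young adults with 90 regions, even after correction with 24 motion terms, global metrics from graphical lasso covary with head motion at roughly 5–25% density.

Write efficiency as E = a + bM + U, where M is mean framewise displacement and U is the part uncorrelated with M. For reasoning score R, it follows that

Cov(E, R) = b Cov(M, R) + Cov(U, R).

If reasoning is related to movement, the first term alone can produce an association. We therefore want to weaken the link between E and M. Appending the global signal as another node leaves that link intact, whereas removing it beforehand weakens it.

So compute g(t), the mean across regions. For each region, fit xᵢ(t) = αᵢ + βᵢg(t) + eᵢ(t) by least squares, and run graphical lasso on the residuals eᵢ(t), tuned to 12% density.

Nothing in this algebra guarantees that U survives regression, so less motion dependence does not establish greater accuracy. We will therefore report efficiency's correlations with both R and M, with and without regression.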